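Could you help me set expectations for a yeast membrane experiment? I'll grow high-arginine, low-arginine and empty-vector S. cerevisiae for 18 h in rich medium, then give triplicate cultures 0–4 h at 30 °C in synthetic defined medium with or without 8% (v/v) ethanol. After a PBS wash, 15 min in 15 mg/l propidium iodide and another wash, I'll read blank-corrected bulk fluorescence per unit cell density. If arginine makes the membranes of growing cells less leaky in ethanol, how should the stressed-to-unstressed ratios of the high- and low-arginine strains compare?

The high-arginine strain should have the lower stressed-to-unstressed ratio. Both should start near 1, with the low-arginine strain rising further over the four hours and the empty-vector strain probably falling between them, provided its arginine content is intermediate.

Propidium iodide is largely excluded by intact membranes and fluoresces strongly once it reaches nucleic acids. Fluorescence per unit density therefore mainly tracks the fraction of cells that remain permeable after washing, which protection by arginine should reduce. Dividing by each strain's own unstressed value helps allow for differences in baseline staining.

After 18 h in rich medium, the cells may be slowing down and becoming more ethanol tolerant than exponential cells. However, all three strains share that history, and fresh medium should restart growth within roughly an hour or two, somewhat later in ethanol. That could soften the early differences, but gives no reason to expect a reversed order. Since 8% ethanol is a moderate stress for this yeast, expect most cells to remain unstained and the clearest separation at the later times.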